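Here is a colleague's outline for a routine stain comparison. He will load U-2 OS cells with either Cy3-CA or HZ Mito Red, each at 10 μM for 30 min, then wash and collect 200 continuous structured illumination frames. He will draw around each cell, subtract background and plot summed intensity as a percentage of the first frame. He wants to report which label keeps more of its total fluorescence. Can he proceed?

Both labels are covalent dyes loaded at 10 μM for 30 min. With that combination of chemistry and loading, neither shows signal in the endoplasmic reticulum (ER) over hundreds of frames in these cells, and his run falls within that span.

Whole-cell curves cause trouble when fluorescence elsewhere is taken for mitochondrial signal. That happens with 0.5 μM MitoTracker Red on the same type of microscope, where dye appears in the ER within tens of frames and can make the stain look more durable than it is within mitochondria. A comparison like that has to be ranked from mitochondrial masks once the curves diverge.

Here there is no such ER contribution to flatter either label. His stated quantity is also total fluorescence retained, which is exactly what a background-subtracted sum over the cell measures.

He should keep the loading as written, use matching illumination, and quote frames to 20% loss along with the percentage left at frame 200. The plan is approved with its whole-cell outlines.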